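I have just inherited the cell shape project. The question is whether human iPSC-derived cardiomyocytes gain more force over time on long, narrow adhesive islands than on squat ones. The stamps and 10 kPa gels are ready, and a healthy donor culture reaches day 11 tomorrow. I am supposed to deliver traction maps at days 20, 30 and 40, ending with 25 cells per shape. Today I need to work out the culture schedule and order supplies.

I should keep these cells in lactate medium from purification to the last recording. My habit would be to give glucose back after four days, but that buys bigger, stronger cells at day 20 at the cost of later weakening and earlier death. Those later weeks are the ones I need.

So I will order enough glucose-free RPMI 1640, glutamine, B27 with insulin and sodium DL-lactate, used at 4 mM, to feed on alternate days from day 12 onward. Day 17 replating uses that same mixture, with 5 µM Y-27632 and 5% KnockOut Serum Replacement for the first 24 hours only.

Even then, I may keep only a third. Dividing 25 by that fraction means marking about 75 cells per shape. I will verify capture at 1 Hz, normalize each cell to its own first recording, and show geometric means with the fraction remaining.

Not every lab sees this benefit, and my shapes might behave differently. I will carry some glucose-fed gels of each pattern all the way to day 40 to find out.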